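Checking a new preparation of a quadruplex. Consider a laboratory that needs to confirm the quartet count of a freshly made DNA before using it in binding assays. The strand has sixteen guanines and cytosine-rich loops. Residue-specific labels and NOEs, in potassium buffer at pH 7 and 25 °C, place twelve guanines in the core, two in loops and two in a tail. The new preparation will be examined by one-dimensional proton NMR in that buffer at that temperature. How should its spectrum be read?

Most workers would record one spectrum and integrate the imino region, and here that is the correct procedure.

Sixteen guanines and cytosine-rich loops might give an experienced reader pause. In one bromoguanine-substituted quadruplex, the iminos of a quartet lying under four loop cytosines vanish near neutral pH, although the fold persists. For that reason, a fold with a possible cytosine cap and guanines unaccounted for is taken stepwise to pH 4, without reannealing, to look for missing intensity. In the present case, however, every guanine has a known position under the very conditions of the measurement. The four outside the core are in the loops and tail, so they cannot also make up an unseen quartet. One pH is enough.

Fold the new material by the protocol used for the assigned sample, and check that the buffer is at pH 7. Let the tube equilibrate at 25 °C. Acquire the spectrum with water suppression that does not saturate exchangeable protons, allowing enough time between scans for the signals to recover.

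After correcting the phase and baseline, overlay the imino and aromatic regions on the assigned reference. Matching patterns show that the preparation has adopted the fold to which the assignments belong. Mark any peaks from minor species so that they stay out of the integrals.

Next, integrate one isolated core imino to obtain the single-proton area, a. Sum the Hoogsteen imino area of the same conformer to obtain A. Integration is safer than counting lines, because neighbouring resonances often merge. Since a quartet holds four imino protons, the number of quartets is A/(4a).

A preparation that matches the reference should give A close to 12a. On that result, record it as a three-quartet fold and release it for the binding assays.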